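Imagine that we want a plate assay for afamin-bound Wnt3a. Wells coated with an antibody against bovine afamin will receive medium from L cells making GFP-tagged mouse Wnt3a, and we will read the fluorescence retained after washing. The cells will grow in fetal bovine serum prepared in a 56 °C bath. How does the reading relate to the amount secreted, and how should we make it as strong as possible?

The 56 °C bath acts on the very partner that the plate captures. To see its effect, let T be the total Wnt3a concentration and f the fraction bound to afamin. Within the linear range, the reading after subtracting nonexpressing-cell medium is

R = k × f × T,

where k combines capture efficiency and brightness. The obvious strategy is to raise T, treating f as a constant of the protein. But f depends on the culture medium. Heated serum provides too little functional afamin, so f falls, and R falls with it even at unchanged secretion.

With unheated serum, f is about one third, giving R ≈ kT/3. About half of T is in high-molecular-weight assemblies, and heating raises that share slightly. These assemblies still signal, so 1 − f is not an inactive fraction, and a larger R does not establish greater potency.

It follows that f should be protected during culture. Condition the medium with unheated serum, measure T separately from its background-corrected fluorescence, and compare preparations by R/T.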